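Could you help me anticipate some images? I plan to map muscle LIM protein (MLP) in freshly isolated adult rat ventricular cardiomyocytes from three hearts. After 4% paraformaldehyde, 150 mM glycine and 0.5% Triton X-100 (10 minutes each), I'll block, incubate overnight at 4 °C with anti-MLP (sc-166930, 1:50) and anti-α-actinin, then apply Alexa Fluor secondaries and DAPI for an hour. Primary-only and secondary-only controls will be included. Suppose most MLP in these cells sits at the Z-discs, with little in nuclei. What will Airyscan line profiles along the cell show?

The 0.5% Triton step deserves a moment's thought, because MLP is a small protein, roughly 21 kDa, with a mobile pool that detergent could wash out, making the remainder look more strictly sarcomeric than it is. For that to mislead you, there would have to be a large soluble pool that escaped fixation. Here the cells are crosslinked before they meet detergent, and you are supposing that most MLP is already at the Z-discs. Losing a little soluble protein would slightly deepen the troughs in a profile without moving its peaks, so I would keep the protocol as it is.

Along the cell's long axis, expect a regular series of MLP peaks, roughly 1.8–1.9 µm apart in relaxed, rod-shaped cells, in register with the α-actinin peaks. In the image, these correspond to transverse stripes. Between them, MLP should fall to a low level, probably somewhat above the secondary-only background. Any contracted cells will show closer spacing in both channels.

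Each Z-disc should give a single peak. The disc is roughly 100 nm thick, below Airyscan's lateral resolution of about 120–180 nm, so expect apparent widths of roughly 200–300 nm once antibody size and imperfect myofibril alignment are included. Coincident peaks will place MLP at the Z-disc, though they cannot establish binding to α-actinin.

Where the line crosses a nucleus, and most of these cells have two, DAPI will rise into a broad, uneven plateau roughly 10–15 µm long. The striations will be interrupted, and MLP will drop to a low level. Use a plane through the middle of the nucleus so that myofibrils above and below contribute little.

Draw lines perpendicular to the stripes, average across a few pixels, and summarize peak spacing and the Z-disc-to-nuclear intensity ratio for each heart. All three should show the same repeating pattern.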